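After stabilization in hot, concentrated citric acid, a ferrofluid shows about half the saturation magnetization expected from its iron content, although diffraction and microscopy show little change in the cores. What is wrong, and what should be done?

Most likely, about half the iron is no longer in the magnetic cores. Hot, concentrated citric acid etches iron oxide into soluble iron citrate complexes and ultrasmall fragments, which count in the iron assay but add almost no magnetization at room temperature. Diffraction and microscopy see mainly the surviving cores, which can look much the same.

1. Check by passing an aliquot through a 10 kDa centrifugal filter and assaying the filtrate for iron. A yellow filtrate and a positive, linear high-field slope in the background-corrected magnetization curve are supporting signs.
2. Remove the dissolved iron by repeated ultrafiltration or dialysis against 1 to 5 mM sodium citrate near pH 7, until the washings are essentially free of iron. Prolonged washing in pure water can strip the coating.
3. Remeasure both iron and magnetization. Expect roughly 70 to 100 A·m²/kg Fe for typical small magnetite or maghemite cores.
4. Normalize particle properties such as heating power to the magnetic oxide mass. To get it, extrapolate the high-field line to zero field and divide that moment by the specific magnetization of similarly sized bare cores, per mass of oxide.
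5. Coat future batches more gently, with about 0.2 to 0.3 g of citric acid per gram of oxide, adjusted to about pH 5 beforehand. Limit heating to 30 minutes, then neutralize and wash promptly.

If the filtrate contains little iron, check the assay and magnetometer against standards, and measure the uncoated cores. A normal value there suggests etched fragments that the filter retained. An equally low value points to spin disorder or poorly crystalline material from the synthesis, which washing will not fix.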